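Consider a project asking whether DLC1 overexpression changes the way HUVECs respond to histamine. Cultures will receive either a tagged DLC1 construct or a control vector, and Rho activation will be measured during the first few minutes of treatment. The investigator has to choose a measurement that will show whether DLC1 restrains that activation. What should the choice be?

Start with what each signal contains. A pull-down collects active RhoA from every part of every cell:

Lysate signal ∝ basal pool in expressing cells + their remaining pools + all pools in other cells.

Losing the response in the first term need not noticeably change the sum. With thrombin, DLC1-overexpressing HUVECs do lose their basal response while the pull-down still shows activation. Which other term supplies that signal is unsettled, so the measurement should exclude both.

Choosing expressing cells removes the third term. TIRF illuminates only a thin layer above the glass, largely removing the second. The sensor dT-2xrGBD moves to active Rho, although without distinguishing isoforms. Because brightness also depends on sensor abundance, keep expression low and calculate:

Response = mean footprint intensity / that cell's mean prestimulus intensity.

Sample every 10 seconds for 3 minutes before and 12 minutes after addition in control, DLC1 and GAP-dead R677E cells. Use vehicle and an inert membrane marker to expose artefacts.

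Histamine may behave differently from thrombin, so locate its peak in controls and compare imaging with matched pull-downs at that time.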